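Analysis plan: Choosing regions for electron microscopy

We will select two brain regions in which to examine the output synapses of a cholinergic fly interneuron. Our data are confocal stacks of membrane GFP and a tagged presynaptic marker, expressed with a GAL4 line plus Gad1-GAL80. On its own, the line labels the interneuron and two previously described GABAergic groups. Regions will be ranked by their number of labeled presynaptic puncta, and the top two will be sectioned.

The two GABAergic groups have been excluded by genotype alone. Either could escape Gad1-GAL80 despite expressing Gad1, and its terminals could send us to section the wrong region. Both will therefore remain candidate sources until GABA-counterstained brains show their somata without GFP. In each brain, we will first trace any persisting group from its known anatomy, then provisionally count puncta on the remaining branches. Inseparable overlaps will stay out of the ranking. Sectioning will begin once an independent, cleaner driver confirms target terminals in both regions.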